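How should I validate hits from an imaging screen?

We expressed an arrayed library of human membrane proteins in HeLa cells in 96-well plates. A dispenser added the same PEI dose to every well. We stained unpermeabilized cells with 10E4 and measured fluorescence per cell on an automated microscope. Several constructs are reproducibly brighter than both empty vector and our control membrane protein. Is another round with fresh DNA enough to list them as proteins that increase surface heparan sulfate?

Fresh DNA will leave the main ambiguity in place, so change the delivery reagent too. PEI binds heparan sulfate proteoglycans and promotes their internalization. Your reference wells may therefore be unusually dim, and any protein that slows the loss will score as a hit. Uniform dispensing cannot cancel an effect that differs with the protein being expressed.

1. Transfect each hit, empty vector and the control protein using Lipofectamine. Treat this as your main comparison.
2. On the same plate, run the matching PEI wells and wells that receive no treatment. Process them together, staining in place without trypsin or permeabilization.
3. Before examining hits, compare both empty-vector conditions with untreated wells. This shows how much signal PEI removes at your dose and timing. Cationic lipids can engage proteoglycans as well, so if Lipofectamine shifts the signal, move to electroporation or stable inducible expression.
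4. Establish that each hit reaches the surface in similar amounts with both reagents, using a probe that does not bind heparan sulfate.
5. From background-subtracted median fluorescence per cell, calculate R = hit / empty vector for each reagent. Then calculate log(R with PEI) − log(R with lipid). Put a confidence interval on this difference using independent transfections as replicates. An interval above zero indicates a larger effect with PEI.

Keep a hit on your list if it increases staining with both reagents and exceeds the untreated wells. If it works only with PEI and moves staining toward the untreated level, report it separately as PEI-dependent, consistent with protection. That could still be interesting trafficking biology, but measure internalization before saying so. Shedding and epitope masking also reduce staining, and binding to proteoglycans does not prove protection.

PEI-induced uptake has independent support, whereas evidence for protection is narrow and largely qualitative. Your validation plate will show whether it matters in HeLa cells.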